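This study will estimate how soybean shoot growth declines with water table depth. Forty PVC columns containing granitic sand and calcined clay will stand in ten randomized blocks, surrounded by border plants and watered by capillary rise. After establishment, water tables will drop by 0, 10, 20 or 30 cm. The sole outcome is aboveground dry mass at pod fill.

Mass will be modeled on depth and block. Because randomization cannot remove harm shared by all columns, two prerequisites apply.

All pipes, borders included, will receive open-ended polyethylene liners despite the absence of root harvests, since unlined pipes risk stunting and shallow rooting in every treatment. Support for this is limited to one system, and any exemption will require a replicated comparison of shoot mass and rooting depth with and without liners.

The clay product must also first sustain healthy plants to maturity, because adequate wicking does not exclude leaf necrosis or early mortality.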